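When you leave something out of an experiment, you remove all its properties at once, and your favourite property tends to get credit for the difference. Biochemists meet this with E2 proteins, which carry the tag ubiquitin to a ligase. With a shortened form of the ligase HUWE1, omitting the E2 abolishes the product. Yet an E2 unable to carry ubiquitin can restore it, for unknown reasons. So needing a carrier doesn't prove that its cargo matters. Now try an immunological problem.

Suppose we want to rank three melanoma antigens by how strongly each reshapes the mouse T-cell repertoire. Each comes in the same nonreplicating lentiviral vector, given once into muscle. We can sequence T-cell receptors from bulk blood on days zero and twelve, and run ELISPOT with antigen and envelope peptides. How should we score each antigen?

Between those bleeds, the mouse gains both a cargo and its carrier, so whatever the carrier does enters the score. Day zero is our no-E2 tube. Particle proteins and producer-cell residues probably expand T cells of their own, and even a useless antigen could look impressive.

Indeed, though the evidence is thin, empty lentiviral vector can cut diversity about tenfold, as much as a vaccine does. An ELISPOT overwhelmingly favouring the antigen won't warn you, because it counts one cytokine in response to the peptides you supplied.

So sequence a fourth group given empty vector, matched for production, dose, route and schedule. Downsample to equal depth, calculate each mouse's log change in diversity, and credit each antigen only with its excess over that group. Compare V and J segment usage too, and the share held by clones above 1%, since these may separate groups that diversity leaves tied.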